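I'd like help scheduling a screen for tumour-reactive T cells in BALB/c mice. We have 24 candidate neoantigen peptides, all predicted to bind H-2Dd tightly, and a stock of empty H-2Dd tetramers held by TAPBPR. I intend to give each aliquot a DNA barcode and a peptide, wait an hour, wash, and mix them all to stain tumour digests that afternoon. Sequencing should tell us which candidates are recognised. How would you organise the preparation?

Start a day earlier and load overnight. After one hour, even with a high-affinity peptide, H-2Dd tetramers keep TAPBPR despite exhaustive washing, and half-maximal staining takes about two and a half times as much reagent. That knowledge rests on one peptide, and the timing for others isn't established, so check each of yours.

1. Attach the barcodes, then incubate each aliquot overnight at 4 °C with a tenfold molar excess of its peptide. Keep one aliquot without peptide.
2. Block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. Wash each specificity separately with 1,000 volumes of PBS on a 100 kDa spin filter.
4. Run the retained material on SDS-PAGE beside the no-peptide control, and confirm that the TAPBPR band is gone. This shows bulk chaperone removal, and loading only indirectly. Where the band persists, hold that candidate back and check the washing and whether the peptide binds.
5. Where you have cognate T cells, titrate beside refolded and irrelevant-peptide tetramers. Even after overnight loading, expect to need nearly three times the refolded concentration for half-maximal staining, although both stain the same population at 1 µg/mL.
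6. Offer a sample of the washed tetramers a different high-affinity peptide, and confirm that it doesn't stain T cells specific for that peptide.

The last step protects the link between barcode and peptide. On human HLA-A*02:01 tetramers, leftover TAPBPR swaps bound peptide for free peptide, and washing it out stops detectable exchange. A clean gel can't guarantee that for H-2Dd, because TAPBPR acts catalytically and binds the loaded molecule. If exchange continues, you could try the M228T mutant, which binds TAPBPR only when empty, though its benefit in tetramers isn't established.

Pool only the candidates for which you detect neither TAPBPR nor exchange.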